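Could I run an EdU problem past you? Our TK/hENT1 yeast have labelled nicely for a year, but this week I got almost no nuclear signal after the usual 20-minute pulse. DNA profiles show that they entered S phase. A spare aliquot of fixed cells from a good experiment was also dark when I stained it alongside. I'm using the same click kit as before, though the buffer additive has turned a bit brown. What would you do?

I'd replace the buffer additive first. It is the reducing agent, usually ascorbate, that keeps copper in its active state, and browning means it has oxidised. Your previously good cells also came out dark, which points to the staining, so this week's pulse was probably fine.

Use an unopened vial, or dissolve sodium ascorbate in water at 100 mM (about 20 mg/mL) just before use and add it to 10 mM final. Add it last, use the cocktail within 15 minutes, and stain for 30 minutes at room temperature in the dark.

Test this on the good fixed cells and this week's sample, with a no-EdU control. You can often rescue cells from a failed reaction by washing and clicking again, so keep those too.

If the good cells stay dark, check the microscope or cytometer with something fluorescent in the same channel, then replace the dye azide, followed by the copper solution. Also check that any new wash buffer is free of EDTA and sodium azide, which interfere with the reaction, and that your digestion or permeabilisation hasn't changed. Only if the old cells light up and the new ones don't would I try fresh EdU and a fresh thaw.

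For next time, freeze the additive in single-use aliquots at −20 °C and discard any that turn brown.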